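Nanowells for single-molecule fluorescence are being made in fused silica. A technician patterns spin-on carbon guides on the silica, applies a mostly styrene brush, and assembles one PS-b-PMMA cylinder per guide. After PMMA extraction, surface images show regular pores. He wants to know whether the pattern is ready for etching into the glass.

**1. What might lie beneath the pores?**

PS plugs tens of nanometers thick might remain. Despite the brush, oxide can favor PMMA while carbon favors PS. PMMA then carpets the bottom, stacking its attached PS beneath the cylinder.

**2. Does fused silica behave this way?**

The evidence concerns TEOS, so he should anneal 1.25-period lamellar films on both brushed materials. Islands on carbon and holes on silica, matching bare oxide, predict plugs.

**3. What should he do then?**

He should measure them by cross-sectional TEM and clear that thickness with directional oxygen plasma first.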